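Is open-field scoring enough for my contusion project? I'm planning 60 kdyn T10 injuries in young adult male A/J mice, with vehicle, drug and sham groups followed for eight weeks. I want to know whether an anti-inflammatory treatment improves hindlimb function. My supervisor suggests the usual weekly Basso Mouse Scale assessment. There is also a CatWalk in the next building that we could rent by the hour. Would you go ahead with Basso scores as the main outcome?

Make the Basso Mouse Scale your primary outcome, as your supervisor suggests. It covers the range from no ankle movement to normal locomotion, so it can grade animals that cannot step.

The choice of CatWalk measures becomes an issue in A/J males after mild contusion, when they can still walk. There, regularity index and print position can miss a deficit at eight weeks, and you would add girdle and four-paw support. Your injury is 60 kdyn. At that force, A/J mice lack the plantar stepping that gait analysis requires, including analysis of support.

The ordinary procedure will serve you well:

1. Accustom the mice to the open field and score them before surgery, so that you know their starting function.
2. Randomise treatment and conceal the assignments from the surgeon and raters. Set exclusion rules for faulty impacts in advance, and save the actual force and displacement for each animal.
3. Score the mice a day after surgery to document the initial deficit, then weekly through week eight at a consistent time of day.
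4. Have two trained raters watch each mouse for four minutes. Score each hindlimb on the 0–9 scale and average the sides to obtain one value per mouse per session.
5. Compare drug with vehicle using an analysis that accounts for repeated observations. Specify week eight as the main comparison, and use your A/J shams as the uninjured reference.
6. Show individual scores and explain what any improvement represents, such as a move from slight to extensive ankle movement or the appearance of plantar placing. A one-point gain means different things at different places on the scale.

Skip the walkway rental and put the time into training your two raters.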